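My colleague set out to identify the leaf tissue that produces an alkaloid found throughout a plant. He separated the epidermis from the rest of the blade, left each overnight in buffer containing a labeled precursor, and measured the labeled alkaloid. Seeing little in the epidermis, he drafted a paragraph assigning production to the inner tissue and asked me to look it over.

That conclusion assumes the peel kept working and retained what it made. In lupin, productive epidermis can be almost emptied of alkaloids by a few hours in medium. The evidence is narrow, so he should check his own plant by comparing unlabeled alkaloid before and after incubation. Testing the buffer may not recover the answer, because cell death or metabolism could also be responsible.

I would repeat the work with the order reversed. He should supply label continuously through the petioles of whole detached leaves, take at least three at each of several times over a day, and peel and freeze them at harvest. Early samples matter most, before the product spreads.

For each tissue he needs labeled product per unit mass and 100 × labeled / (labeled + unlabeled). The source should tend to lead in both, although pool sizes affect the percentage. Measuring labeled precursor will show whether the leader was merely better supplied. Finally, biosynthetic gene expression or early imaging should support the assignment, since rapid import can resemble synthesis.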